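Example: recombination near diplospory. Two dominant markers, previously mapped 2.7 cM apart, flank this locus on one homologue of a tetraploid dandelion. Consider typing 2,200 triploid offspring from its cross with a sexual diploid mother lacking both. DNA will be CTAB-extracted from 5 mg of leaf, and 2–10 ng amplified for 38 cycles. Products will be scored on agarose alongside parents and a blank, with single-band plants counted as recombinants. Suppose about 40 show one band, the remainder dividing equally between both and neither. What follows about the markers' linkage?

Because the markers are dominant, a failed amplification looks like an absent allele, and a plant carrying both could be miscounted as a recombinant. Could this alter the conclusion? Dropout of one product would mainly add false recombinants, making the markers look farther apart. Yet 2.7 cM predicts roughly 60 single-band plants among 2,200, and we have only about 40, so there is no excess to explain. Complete failures would swell the class with neither band, but the two parental classes are equal, at about 1,080 each. That is the 1:1 ratio expected when diploid pollen receives two of four homologues, only one of which carries the markers.

The recombination fraction is therefore 40/2,200, or about 1.8%, with a rough 95% interval of 1.3–2.5%. Unlinked markers would give about 1,100 single-band plants. The estimate is a little below the earlier one, but that figure has its own sampling error, and the two are broadly compatible.

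The markers are tightly linked in coupling, about 1.8 cM apart in this cross.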